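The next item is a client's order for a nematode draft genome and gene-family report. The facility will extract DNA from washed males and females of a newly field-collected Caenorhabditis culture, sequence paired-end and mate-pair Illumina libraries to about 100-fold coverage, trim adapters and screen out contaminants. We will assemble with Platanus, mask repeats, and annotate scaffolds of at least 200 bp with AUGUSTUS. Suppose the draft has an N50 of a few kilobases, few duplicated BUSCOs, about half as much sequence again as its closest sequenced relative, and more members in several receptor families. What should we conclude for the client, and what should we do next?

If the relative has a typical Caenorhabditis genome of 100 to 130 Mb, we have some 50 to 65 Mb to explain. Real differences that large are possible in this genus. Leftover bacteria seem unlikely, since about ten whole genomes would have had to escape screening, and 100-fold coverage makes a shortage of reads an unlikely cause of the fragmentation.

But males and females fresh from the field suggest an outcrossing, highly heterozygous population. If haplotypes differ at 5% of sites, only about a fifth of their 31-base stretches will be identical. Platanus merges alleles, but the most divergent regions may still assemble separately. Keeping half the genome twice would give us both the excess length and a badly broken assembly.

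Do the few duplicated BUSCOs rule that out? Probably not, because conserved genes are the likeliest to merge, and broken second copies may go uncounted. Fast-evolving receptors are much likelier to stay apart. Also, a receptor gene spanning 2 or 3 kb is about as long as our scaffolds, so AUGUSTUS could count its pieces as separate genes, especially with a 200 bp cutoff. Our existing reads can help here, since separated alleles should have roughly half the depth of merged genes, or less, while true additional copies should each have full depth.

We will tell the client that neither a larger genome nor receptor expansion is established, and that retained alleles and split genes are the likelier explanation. The order also includes the genome itself, so we should ask whether corrected numbers would fix what we are delivering. They would leave the same redundant scaffolds and broken genes. Dropping short scaffolds could discard unique sequence, and excess length is no assurance that every region is present. Since the merging of alleles depends on k-mer and bubble-merging settings, one poor run does not show the best these reads can do.

We will hold this draft and reassemble the existing reads across several values of those settings. The k-mer spectrum will give us rough, independent estimates of haploid size and heterozygosity. Mapping the reads to each assembly will then show whether its extra length comes with reduced depth and too few variants, as expected when each allele attracts its own reads. We will annotate the most contiguous version that agrees with the estimates, and report receptor expansions as candidates only where complete genes at full depth support them.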